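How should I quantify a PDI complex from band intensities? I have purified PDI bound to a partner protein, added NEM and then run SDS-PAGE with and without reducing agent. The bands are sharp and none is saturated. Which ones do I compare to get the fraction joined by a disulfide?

At equal loading, use 1 − (nonreduced monomer ÷ reduced monomer), but call it a lower limit. PDI's resolving cysteine can evade NEM, probably through burial, and destroy most intermolecular bonds upon denaturation. Blocking harder doesn't fix that.

Get the subunit molar ratio from your reduced lane. If association greatly exceeds linkage, repeat with the resolving cysteine changed to alanine, one active site at a time. Much more adduct at the original position suggests you were losing bonds. Quote both linkage values and the ratio, because the mutant may also stabilize transient links.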